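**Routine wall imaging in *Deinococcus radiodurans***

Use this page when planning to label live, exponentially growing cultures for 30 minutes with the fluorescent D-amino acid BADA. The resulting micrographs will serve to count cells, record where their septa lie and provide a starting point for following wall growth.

1. Shake cells with 31 µM BADA in TGY2x at 30 °C for 15 minutes to begin labeling the outer wall.
2. Add 15 µM Nile Red for another 15 minutes. BADA alone can miss septa, merging sisters and hiding wall that later expands.
3. Rinse in medium and image at once, so that you capture the starting pattern.
4. Open the channels separately, since Nile Red has poorer signal-to-noise.
5. Remember that red marks membrane and does not report wall synthesis. Use it to place septa and count cells.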